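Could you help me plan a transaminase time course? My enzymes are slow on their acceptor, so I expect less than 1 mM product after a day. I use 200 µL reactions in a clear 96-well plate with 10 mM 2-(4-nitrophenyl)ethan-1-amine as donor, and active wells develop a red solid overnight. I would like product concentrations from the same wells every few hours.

Seal the plate with optically clear adhesive PCR film, read a baseline, and shake it upside down so the liquid touches the adhesive. The red solid collects there as a transparent, measurable layer, whereas upright incubation gives an opaque, only semi-quantitative suspension.

At each time point, turn the plate upright, read at 440 nm through the attached film, and invert it again. Do not resuspend the solid or replace the film, which holds your accumulated signal. Convert blank-corrected absorbances using identically handled 0.1–1.0 mM pyruvate standards reacted to completion.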